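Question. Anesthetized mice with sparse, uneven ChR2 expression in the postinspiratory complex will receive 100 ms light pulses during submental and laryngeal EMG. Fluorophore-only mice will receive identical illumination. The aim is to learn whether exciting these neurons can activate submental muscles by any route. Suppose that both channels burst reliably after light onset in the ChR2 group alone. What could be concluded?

Model answer. Heating and light artefacts are excluded because identically illuminated controls do not respond.

Only a fraction of a coordinating network is being driven, which can produce contraction without the normal sequence, possibly because the pattern generator is incompletely engaged. At this site, patchy expression can yield a swallow lookalike in which the larynx peaks first and both bursts last only as long as the light permits. That misleads whenever a conclusion depends on calling the bursts swallows.

The stated aim, however, concerns submental activation by any route. A true swallow and a reversed response both include real submental activity, so either gives the same answer. The lookalike may well be present, and sorting it out would change nothing here.

Compare submental activity before and after light onset in the two groups, as usual, and conclude that exciting these neurons is sufficient to activate the submental muscles, directly or indirectly, under anesthesia.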